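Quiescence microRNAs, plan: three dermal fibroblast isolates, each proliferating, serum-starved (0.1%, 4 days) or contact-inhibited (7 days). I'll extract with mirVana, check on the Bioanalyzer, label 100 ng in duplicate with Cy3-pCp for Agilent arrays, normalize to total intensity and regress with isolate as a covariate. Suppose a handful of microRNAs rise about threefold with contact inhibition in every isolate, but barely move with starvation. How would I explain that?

The array responds to end-labelled RNA that hybridizes to each probe, expressed here as a share of total signal. Without any real induction, a microRNA could appear to rise because the dominant species fell. A threefold artifact would require the total to drop by about two thirds, however, and would lift most other probes too. A handful of selective increases does not fit that pattern.

RNA fragments can also be labelled and cross-hybridize. General degradation in dense cultures should show on the Bioanalyzer and affect many probes, so it is an unlikely explanation, although any hit overlapping a tRNA or rRNA sequence deserves checking.

The increases are therefore most likely real, and reflect the contact-inhibited condition rather than cell-cycle exit alone, assuming both treatments arrested the cells. Quiescence is not one uniform state. Starvation withdraws mitogens, whereas confluence retains serum while changing adhesion, cell shape, Hippo signalling and the local medium. The longer arrest could contribute, but simple accumulation should also have produced a partial rise after four days of starvation.

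These are best described as microRNAs associated with density-induced quiescence. Confirmation by RT-qPCR, followed by a density time course with frequent feeding and replating at low density, would help separate contact itself from duration and medium depletion.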